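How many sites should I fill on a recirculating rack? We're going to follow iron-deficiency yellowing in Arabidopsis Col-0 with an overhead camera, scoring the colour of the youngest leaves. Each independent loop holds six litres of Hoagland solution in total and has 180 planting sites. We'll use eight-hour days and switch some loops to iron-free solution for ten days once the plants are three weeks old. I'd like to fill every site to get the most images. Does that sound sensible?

Best answer: Fill between 15 and 60 sites per loop. Divide the total solution volume by the number of plants sharing it, and aim for 100–400 ml each. A full loop gives only about 33 ml per plant. Crowded Col-0 stays greener during iron starvation, so you would collect more pictures of a weaker response. The difference is in the leaves, whether you measure it by camera or by extraction.

Make the iron-free solution with the normal amounts of manganese and zinc, and enough sulphate. Some of the chlorosis comes from the build-up of those two metals, and it eases when both are diluted. Don't try to rescue a full rack by dosing extra, though. Crowded plants do have less of them in their leaves, but nobody has established that this is what keeps them green.

Treat each loop as a replicate, and get more data by adding loops or repeating runs. For your rack, I would plant 30 sites in every loop, including the iron-fed ones, and renew all the reservoirs on the same days.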